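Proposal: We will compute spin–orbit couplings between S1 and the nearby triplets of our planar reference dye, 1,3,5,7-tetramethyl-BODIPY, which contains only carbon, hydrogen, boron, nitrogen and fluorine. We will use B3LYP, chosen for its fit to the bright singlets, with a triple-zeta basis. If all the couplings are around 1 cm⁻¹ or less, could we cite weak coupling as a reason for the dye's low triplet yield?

Review: A functional judged on bright states is being asked about spin mixing, which gave me pause. That fails when strong partners lie higher up, unexamined and misplaced. In core-iodinated BODIPYs, the low ππ* states also look barely coupled, yet iodine lone-pair states couple to them by hundreds of cm⁻¹, and B3LYP inflates the mixing by putting those states over 1 eV too low.

Couplings of that size need a heavy atom, though, and your heaviest is fluorine. There are no iodine lone-pair or C–I σ* states to overlook. The inference would be sound, and I recommend running the calculation as written.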